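Photobleaching a point mutant is meant to reveal whether one binding activity restrains a protein's movement. I've been reading how it misleads with influenza polymerase. One mutant unable to grip RNA caps speeds up, probably partly because it also lets go of host polymerase. Another keeps that contact and moves normally. So a mutant's selectivity needs measuring, or its intended defect gets too much weight.

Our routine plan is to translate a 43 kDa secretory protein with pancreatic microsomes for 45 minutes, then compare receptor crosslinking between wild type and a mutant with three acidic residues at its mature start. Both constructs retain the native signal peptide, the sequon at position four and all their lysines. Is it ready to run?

I too have one variant and no test of what it should preserve. Receptor binding stands where cap binding did, and the neighbouring glycan could be my lost host contact. I'd be reading two changes as one. The error needn't go the same way, though, since removing a nearby glycosylation site can strengthen crosslinking.

Keeping the sequon isn't enough. Acidic residues between it and the cleavage site can stop glycosylation in a normally cleaved protein, while wild type is glycosylated beside its functional motif. Not all labs see this, so I'll check before starting. I'll add asparagine-to-glutamine versions of both, compare protease-protected bands, and digest with Endo H. If my mutant sits with those standards, 2–3 kDa under wild type, and doesn't shift, I'll compare crosslinking in the glutamine pair.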